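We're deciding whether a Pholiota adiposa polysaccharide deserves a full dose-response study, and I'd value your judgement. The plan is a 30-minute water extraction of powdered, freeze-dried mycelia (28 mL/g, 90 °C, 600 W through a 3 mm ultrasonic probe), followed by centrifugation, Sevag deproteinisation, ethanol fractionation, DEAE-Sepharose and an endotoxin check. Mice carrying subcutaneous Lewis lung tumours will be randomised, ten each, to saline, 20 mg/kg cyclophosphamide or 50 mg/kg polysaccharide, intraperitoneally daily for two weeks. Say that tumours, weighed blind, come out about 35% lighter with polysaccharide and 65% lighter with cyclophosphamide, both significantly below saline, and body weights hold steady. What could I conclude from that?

I start with what tumour weight responds to: cancer cells, stroma, fluid and, indirectly, the animal's general health. If the preparation were inert, I'd expect weights close to saline, so a blinded, significant 35% reduction needs explaining.

Could something else produce it? Endotoxin can slow mouse tumours, and 50 mg/kg is about 1 mg per mouse daily, so contamination could matter. But you're checking for it, and a low result with acceptable spike recovery would make that explanation unlikely. General sickness could also restrict growth, though sickness severe enough to take a third off the tumours should show in body weight.

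I also wonder whether such intense ultrasound would shorten the chains. It probably would to some extent, but any activity lost that way cannot explain a positive result. It only means that the finding belongs to the material as extracted, so I'd record its molecular weight distribution and keep the sonication consistent.

Provided the endotoxin check passes, I'd conclude that this fraction inhibits Lewis lung tumour growth at 50 mg/kg intraperitoneally without gross toxicity, with cyclophosphamide confirming that the model responds. Mechanism, oral activity and relative potency remain open, but I'd go ahead with the dose-response study.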